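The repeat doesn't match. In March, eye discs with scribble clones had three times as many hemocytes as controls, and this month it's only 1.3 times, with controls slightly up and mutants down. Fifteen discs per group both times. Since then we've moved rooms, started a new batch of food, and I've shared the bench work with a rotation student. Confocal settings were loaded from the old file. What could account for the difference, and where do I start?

My best bet is a difference in how larvae were picked or discs handled, now that two people share the work. Controls rising while mutants fall is what you'd get if some genotypes were mixed up. Uneven washing could also narrow the gap, since too little leaves loose hemocytes that inflate controls, while rough washing strips recruited ones too. Next would be weaker scribble clones or younger larvae, because a new room and food can shift temperature, crowding and developmental timing. The confocal is least likely, as weaker detection should lower both groups.

Start with the images you already have. Blind both sets and have one person recount them by the same rule, noting clone area, disc size and who dissected and washed each. If the ratios now agree, it was scoring. If this month's groups each split into high and low discs, or some mutants have normal-looking clones, check the labels, balancer selection and parental stocks. If clones are uniformly smaller or discs younger, look at staging and clone induction, including the actual bath temperature if you heat shock. If clones look the same but counts track with the person, it's handling. Glance at staining brightness and stack depth too, since loading old settings doesn't guarantee the same signal.

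Then repeat with verified parents, a 4 to 6 hour egg lay and about 40 larvae per vial, with a temperature logger beside them at 25°C. Match stage by disc size and furrow position as well as age. Have each of you dissect half of both genotypes, coded, leaving discs attached to the mouth hooks until mounting and using one antibody mix. Match March's fixation time and wash number, length and agitation, including any rocker that changed with the move. Washing effects vary between labs and may differ for scribble, so check by splitting a batch of both genotypes between lighter and heavier washes. Watching each other pick and dissect often reveals a step that never got written down. If you both get a weak effect, compare another food batch and go back to a backup scribble stock.

Bear in mind that March may have been a high estimate. Hemocyte counts are noisy with 15 discs, so aim for 25 to 30 per group across three independent crosses before trusting either ratio.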